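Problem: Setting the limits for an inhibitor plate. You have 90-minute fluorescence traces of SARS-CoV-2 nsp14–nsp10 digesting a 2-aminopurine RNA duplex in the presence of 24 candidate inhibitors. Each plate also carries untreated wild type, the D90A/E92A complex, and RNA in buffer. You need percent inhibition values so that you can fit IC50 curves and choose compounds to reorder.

The usual approach takes the D90A/E92A wells as complete inhibition, but any cleavage in those wells inflates the inhibition values. Whether this mutant is dead is disputed. A lag and slow, nsp10-dependent rise have been seen with penultimate 2-aminopurine, and a related coronavirus mutant can retain activity. Other labs detect nothing by FRET or gels, even with ample enzyme. The cause is unknown, so check your preparation.

1. Define zero activity with RNA in buffer.
2. Fit the linear slope after any lag. Calculate percent inhibition as 100 × [1 − (compound slope − blank slope)/(untreated slope − blank slope)]. Avoid late endpoints, since slow reactions catch up after wild type plateaus.
3. If the mutant rises, assay separately purified nsp10, mutant nsp14 and wild-type nsp14 alone, then each pairing at matched concentrations. Activity appearing only on mixing supports intrinsic catalysis, although wild-type carryover remains possible. Comparable activity from one component suggests contaminating RNase.
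4. Check that preparation by FRET or gel, and record activity as detected or not detected, with conditions and detection limit.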